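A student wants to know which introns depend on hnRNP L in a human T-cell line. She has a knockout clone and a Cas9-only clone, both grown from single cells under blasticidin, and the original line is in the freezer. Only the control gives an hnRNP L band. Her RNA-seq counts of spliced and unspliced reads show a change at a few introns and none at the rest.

Start with what sets the counts. For one intron, let f(x) be spliced/(spliced + unspliced) at protein level x. With parental level P, the protein's normal effect is f(P) − f(0). The control emerged from selection with its own level C, so the experiment measures f(C) − f(0). Subtracting leaves f(P) − f(C), the part she has not observed.

A band shows only that C exceeds zero. If f is linear, she recovers C/P of the effect, so a quarter of the protein gives a quarter of the change. If the intron responds only above a threshold greater than C, she sees nothing. Introns that saturate below C respond fully, so a few hits cannot validate the nulls. Replicates share C and therefore share the bias.

She must therefore measure C/P, especially as nobody knows how often selected clones run low. She should blot several controls against serial dilutions of parental lysate with a loading marker, choose one near P, and measure splicing in it, the knockout and parental cells. Until then, effects at normal levels remain possible.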